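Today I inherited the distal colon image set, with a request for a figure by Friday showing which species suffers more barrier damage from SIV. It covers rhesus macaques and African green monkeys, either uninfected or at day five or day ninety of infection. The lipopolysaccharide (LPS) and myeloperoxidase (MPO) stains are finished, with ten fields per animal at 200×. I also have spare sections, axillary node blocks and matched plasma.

My first thought is to draw one cutoff above the healthy rhesus values. But that would flag healthy green monkeys, whose lamina propria can hold as much LPS and MPO as that of some chronically infected rhesus without any epithelial damage. I need two baselines.

I'll average 100 × positive area / tissue area for each animal, then plot change from its own species' uninfected mean, showing the scatter among controls. Day-ninety rhesus will be my positive control. In green monkeys I expect flat LPS and perhaps a passing MPO bump on day five.

That still doesn't show me a breach. I'll order claudin-3, trace four stitched stretches at 100× and record the percentage of length damaged. I also need anti-E. coli on colon, both microbial stains on the nodes, and plasma LPS, soluble CD14 and intestinal fatty acid-binding protein as a cross-check. I'll call it failure where rising staining comes with breaks and nodal deposits.

The evidence for the high baseline is thin, so I should restain both species' controls in one batch.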